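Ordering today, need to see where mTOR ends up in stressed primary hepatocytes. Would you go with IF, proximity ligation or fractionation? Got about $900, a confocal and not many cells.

I'd go with IF, which needs few cells and can reveal unexpected locations. Fractionation needs far more material, and proximity ligation is better for testing a suspected partner later.

1. Order two mTOR antibodies, since one can miss a whole pool: Cell Signaling 7C10 for lysosomes and Santa Cruz sc-1549-R for stress granules (if unavailable, test another epitope on arsenite-treated cells). Add G3BP1 and a LAMP1 antibody (rat 1D4B for mouse cells, mouse H4A3 for human, both inexpensive from DSHB). Spend the remainder on cross-adsorbed secondaries.
2. Plate on collagen-coated, glass-bottom 96-well plates, including unstressed, amino acid starved/refed and secondary-only controls. Both mTOR antibodies are rabbit, so use separate, identically treated wells.
3. Fix in 4% PFA for 15 minutes, permeabilise in 0.1% Triton, and stain mTOR at 1:200 overnight. Detect it in far-red, because hepatocytes autofluoresce strongly in green.

These patterns may differ in hepatocytes, so confirm granule signal by mTOR knockdown. If a compartment looks empty, try methanol fixation or another epitope before concluding that mTOR is absent.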